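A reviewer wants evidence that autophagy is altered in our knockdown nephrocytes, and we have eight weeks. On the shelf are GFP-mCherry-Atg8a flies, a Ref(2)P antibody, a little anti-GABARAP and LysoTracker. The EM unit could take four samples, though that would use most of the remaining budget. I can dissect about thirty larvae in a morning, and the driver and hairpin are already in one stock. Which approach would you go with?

I would use Ref(2)P staining plus the tandem reporter, scored as whole-cell GFP, and hold the EM in reserve. Garland nephrocytes seem to degrade the reporter so fast that more autophagy makes them dimmer, and puncta or mCherry scores can mislead. This may not hold in every lab, so order Tor and Atg5 RNAi lines now and check that they respectively lower and raise GFP.

1. This week, cross your stock and a matched driver plus control hairpin stock to the reporter. Larvae will be ready in about five days at 25°C.
2. Meanwhile, stain reporter-free knockdown and control larvae for Ref(2)P, since extra Atg8a can alter its levels. Add anti-GABARAP, which recognises fly Atg8a, in small volumes if the host species differ.
3. Image fixed garland cells at identical, unsaturated settings, measuring mean background-subtracted GFP blind. Use ten feeding third instars per genotype and three independent replicates, averaging per larva and normalising to controls.
4. Aim to finish by week five, leaving time for repeats and writing.

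Increased Ref(2)P with brighter GFP supports reduced autophagy, through either initiation or degradation. Dimmer GFP with stable or lower Ref(2)P favours increased flux, provided cell size and plain GFP under the same driver are unchanged. Check that knockdown persists with the reporter, as a second UAS can dilute Gal4.

LysoTracker is useful if you suspect an acidification defect, but is weak evidence alone in such endocytic cells. Spend on EM if the reviewer asked for ultrastructure, your claim rests on dimming alone, or you find structures you cannot identify.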